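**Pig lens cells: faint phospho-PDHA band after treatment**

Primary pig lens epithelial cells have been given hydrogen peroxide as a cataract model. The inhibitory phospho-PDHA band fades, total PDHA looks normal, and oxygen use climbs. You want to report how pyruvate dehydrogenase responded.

**Likely explanation:** Activity has probably dropped despite appearances. Reversible oxidation of three DLAT cysteines can inhibit even the dephosphorylated complex, while glutamine sustains the extra oxygen use.

**Action:** Assay the enzyme directly in mitochondria from treated and untreated cells, normalizing to protein. Isolate them with phosphatase inhibitors and without reductants, which could erase the inhibition. Compare respiration with and without glutaminase blockade.

**Limits:** The evidence is mainly from human cell lines and varies among labs, so confirm it in your pig cells. Until then, report activity as unmeasured and possibly reduced.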